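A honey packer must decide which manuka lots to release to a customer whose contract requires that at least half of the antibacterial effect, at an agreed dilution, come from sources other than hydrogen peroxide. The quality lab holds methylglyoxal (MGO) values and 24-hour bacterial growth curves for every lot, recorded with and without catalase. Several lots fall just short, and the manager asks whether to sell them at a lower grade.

Run MGO-matched artificial honey at the agreed dilution, with and without catalase, before downgrading anything. Catalase can weaken MGO inhibition too, making acceptable lots appear to fail.

Dilute manuka mainly extends lag, so define the delay as the time to 10% of the untreated maximum blank-corrected OD, minus that time in broth with the same catalase treatment. Exclude wells that never cross.

Suppose a lot's delay is D = H + N, where H comes from its peroxide and N from everything else. Catalase removes H, plus an amount R of the MGO delay. The observed shortening is therefore P = H + R.

The artificial honey estimates R as its delay without catalase minus its delay with catalase. Hence N = D − P + R, and simple subtraction can understate the non-peroxide share by R/D.

Report that share as roughly 1 − P/D to 1 − (P − R)/D. Release lots wholly above one half, downgrade those wholly below, and hold those straddling it, allowing for replicate error.

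This unvalidated adjustment assumes additive delays and similar MGO behaviour in both honeys, so measure peroxide production directly for borderline lots.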